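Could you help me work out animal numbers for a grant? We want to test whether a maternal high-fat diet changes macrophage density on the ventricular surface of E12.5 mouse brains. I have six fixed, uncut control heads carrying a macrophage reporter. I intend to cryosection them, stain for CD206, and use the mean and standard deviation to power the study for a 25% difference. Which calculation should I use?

Change the pilot preparation first. Surface macrophages come off cryosections even after mounting, so your mean and variance would partly describe handling losses. Keeping the head intact is no guarantee, and bare floating sections lose cells too patchily to correct.

1. Set the brains in agarose, ventricles unopened, and make roughly 500 µm vibratome slices.
2. Before any avoidable rinse, gently drop agarose over every slice. This second embedding matters most, since it holds the exposed cells in place.
3. Let it solidify beneath a coverslip, take that off, and stain for CD206 and ZO-1 inside the gel.
4. Measure attached cells per surface area in evenly stained confocal planes clear of either cut.

Then start from n ≈ 16 × (SD/Δ)² per group, for 80% power at two-sided 5% significance, with Δ one quarter of the control mean. Diet is assigned to dams, so n counts litters, and SD must come from several litter means.

The preparation has had little testing, and diet could alter adhesion. Check reporter images before and after staining under both diets.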